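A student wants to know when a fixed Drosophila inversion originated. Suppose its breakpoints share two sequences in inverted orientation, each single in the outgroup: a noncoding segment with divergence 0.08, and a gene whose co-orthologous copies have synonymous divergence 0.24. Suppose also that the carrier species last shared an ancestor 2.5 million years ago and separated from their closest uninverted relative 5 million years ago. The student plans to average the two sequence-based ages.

**1. What does each divergence date?**

Each dates its own duplication. With T = K/(2r) and r = 0.0111 per site per million years, the segment is about 3.6 million years old and the gene pair about 10.8.

**2. Why is averaging wrong, given that the outgroup has one copy of each?**

A gene can duplicate after the outgroup branches off and be split by an inversion much later. In Drosophila, such copies overstate the inversion's age, and one inversion can carry both these and new copies made by staggered breaks. The age gap is known only from synonymous divergence in one gene pair on D. mojavensis chromosome 2, so elsewhere consider both histories for each pair. Averaging would mix dates of potentially different events.

**3. What should the student report?**

The species set the limits, because an inversion normally arises after the split from the closest noncarrier and before the carriers' common ancestor. Only the segment's date fits. The student should report 2.5 to 5 million years, with 3.6 as the working estimate, and list 10.8 million years separately for the gene duplication.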